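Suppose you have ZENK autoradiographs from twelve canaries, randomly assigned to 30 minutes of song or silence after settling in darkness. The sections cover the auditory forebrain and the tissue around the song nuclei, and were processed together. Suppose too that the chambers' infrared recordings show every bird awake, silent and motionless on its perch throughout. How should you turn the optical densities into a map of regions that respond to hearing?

The calculation follows from what darkens the film. A reading contains film background, resting ZENK expression, and whatever expression the session induced. After subtracting background, a simple model for one bird in one region is

y = b + hS + mA + e.

Here b is resting expression, S is 1 for song and 0 for silence, h is the effect of hearing, A is the amount of movement, m is its effect per unit, and e is individual variation. The expected difference between groups is then

D = h + m × (mean A with song − mean A in silence).

When playback makes songbirds hop, as it can even in darkness, the bracket is positive. Hopping induces ZENK beside the song nuclei, so D can be positive there while h is zero. In that event you would have to compare still birds and treat movers separately.

Your recordings show that every canary was awake, silent and motionless. The bracket is zero, D estimates h, and no bird needs excluding. The ordinary analysis applies.

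1. Code the films so that the person measuring does not know the treatment.

2. Outline each region by the same anatomical landmarks in every bird, and check that the readings are below film saturation.

3. Subtract background and average the sections to obtain one value per region per bird. The bird is the unit of replication.

4. Calculate D as the song mean minus the silence mean. Its standard error is √(s₁²/n₁ + s₂²/n₂), where s is each group's standard deviation and n is its number of birds.

5. Test each difference, for example with Welch's t test, and correct for the number of regions examined.

Leave the tissue around the song nuclei in the analysis, since movement cannot account for a difference between these groups. Use all twelve birds, and mark each region with a reliable increase as hearing-responsive.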